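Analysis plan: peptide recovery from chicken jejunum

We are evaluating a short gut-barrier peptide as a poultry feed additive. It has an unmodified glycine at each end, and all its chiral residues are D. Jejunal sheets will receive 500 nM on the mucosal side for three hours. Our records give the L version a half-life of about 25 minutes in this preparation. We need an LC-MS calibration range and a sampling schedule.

We will plan for the loss of most of the parent. Glycine has no D form, so brush-border peptidases can still remove the terminal residues despite their D neighbors. Standards clustered near the dose would probably miss the late samples.

Our provisional half-life is twice the L value, or 50 minutes. The surviving fraction, 2^(−t/half-life), is then about 8% at 180 minutes, or roughly 40 nM. Half-lives of 25 and 100 minutes give a planning range of about 3 to 145 nM. Standards will therefore span 2 to 600 nM, with sensitivity verified after quench dilution.

Acquisition will include products shortened at either end and at both, since the L version's leading fragment may become a minor one.

The doubling has little evidence behind it, and findings differ among laboratories, so we will test it in chicken tissue. A pilot will be sampled at 0, 15, 30, 60, 100 and 180 minutes. If ln(concentration) falls linearly with time, −0.693/slope will replace our provisional half-life. We will attribute loss to cleavage only if fragments also appear.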